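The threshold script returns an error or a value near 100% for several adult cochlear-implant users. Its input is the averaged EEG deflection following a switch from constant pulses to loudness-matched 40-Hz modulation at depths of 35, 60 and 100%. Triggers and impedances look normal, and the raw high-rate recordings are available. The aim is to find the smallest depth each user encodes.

Most people first try another curve shape. That cannot help, because change responses usually vanish at partial depths that are still encoded.

Reopen the same trials and measure the 40-Hz steady-state response during modulation. Interpolate over pulse artifacts, then verify its origin using additional full-depth recordings at 34, 37, 40 and 43 Hz. Unwrapped phase lag should rise about 11–18 degrees per hertz, indicating a 30–50 ms delay. Flat phase means artifact and an unmeasurable user. For verified users, report the shallowest depth passing Hotelling's T² as an upper bound on threshold.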